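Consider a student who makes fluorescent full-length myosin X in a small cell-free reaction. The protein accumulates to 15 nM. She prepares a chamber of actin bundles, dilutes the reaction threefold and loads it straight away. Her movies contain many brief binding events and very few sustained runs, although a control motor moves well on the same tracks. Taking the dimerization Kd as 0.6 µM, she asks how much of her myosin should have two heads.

We would normally answer with a binding equilibrium, so let us check that one applies. It can mislead when a motor has just come from a stock well above its Kd. Such a stock is mostly dimer, and those pairs may survive long enough to walk in the chamber.

But look at her starting concentration. This protein reached only 15 nM, forty times below Kd. There was never a large pool of dimers to carry over, however quickly she pipetted.

So we proceed as usual. With C as total chain concentration, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the paired fraction is 1 − M/C. At 5 nM, we get about 1.6%. Even in the undiluted reaction, we get under 5%. Autoinhibition may leave only some of those pairs active.

She should conclude that her sample is almost entirely monomeric and that scarce runs are expected. They are no evidence of a defective motor. To study native dimers in useful numbers, she needs a preparation that reaches roughly 10 µM.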